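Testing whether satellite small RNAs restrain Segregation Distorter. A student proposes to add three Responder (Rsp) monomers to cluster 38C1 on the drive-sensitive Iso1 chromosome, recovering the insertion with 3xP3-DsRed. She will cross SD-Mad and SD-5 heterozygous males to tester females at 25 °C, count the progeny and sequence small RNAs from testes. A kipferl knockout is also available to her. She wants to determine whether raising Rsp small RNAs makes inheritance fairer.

Remove the transformation marker before interpreting any failure to suppress drive. At this site, the marked insertion raises Rsp small RNAs without altering transmission. Freed of its cassette, it weakens SD-Mad drive with less than twofold overexpression. Verifying expression and trusting the marked flies therefore yields a false negative. The cassette's strong promoter may alter the handling of cluster transcripts, but the cause remains unresolved.

First, construct the donor with directly repeated loxP sites around DsRed. Cross transformants to a Cre stock and found two or three lines from separate excision events. In each, show by PCR that the cassette has gone and the monomers persist.

Second, bring these lines into one background with the marked allele and a parental chromosome that has also encountered Cre. This guards against changes picked up during crossing. Add an empty insertion without a marker, since the Rsp insertion reduces the cluster's output by roughly a fifth.

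Third, measure testis small RNAs in the genotypes being crossed, and calculate each male's fraction of SD offspring. Analyze the haplotypes separately. SD-5, which does not deplete Rsp small RNAs, is unaffected even after excision, so a marker-free negative applies only to the haplotype and dose examined.

Fourth, seek corroboration by raising the RNAs from the native satellite. Kipferl loss weakens SD-Mad drive and roughly doubles testis Rsp transcripts, but RT-qPCR of transcripts does not measure small RNAs. Rsp and 1.688 piRNAs increase in mutant ovaries. Testes show no consistent increase, although a modest one remains possible. Admit the knockout as evidence only once replicated sequencing demonstrates an increase in testes of the assayed genotype. Even then it cannot stand alone, because it affects other repeats and mildly weakens SD-5.

The student should schedule the Cre crosses from the outset and rest her conclusion on the excised lines.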